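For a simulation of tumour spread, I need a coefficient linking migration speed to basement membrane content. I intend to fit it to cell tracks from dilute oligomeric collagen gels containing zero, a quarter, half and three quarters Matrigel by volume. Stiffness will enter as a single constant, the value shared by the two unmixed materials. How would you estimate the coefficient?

First replace that constant with measurements, or your coefficient may absorb a stiffness effect. With dilute pig skin oligomeric collagen, half and three quarters Matrigel give softer gels than collagen alone, even though the unmixed materials agree. Check your formulation by measuring the storage modulus, G′, of both materials and all three blends against a margin chosen beforehand. If they agree, fit with constant stiffness. If they don't, reformulate and remeasure before tracking, or report the coefficient as combining composition and stiffness effects.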